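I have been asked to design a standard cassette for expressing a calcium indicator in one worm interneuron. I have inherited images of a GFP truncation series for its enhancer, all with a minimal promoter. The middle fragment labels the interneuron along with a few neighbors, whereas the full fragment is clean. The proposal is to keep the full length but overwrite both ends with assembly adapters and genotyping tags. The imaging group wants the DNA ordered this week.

This order assumes that ends which can be removed can also be rewritten, and none of my images tests that. A core can work alone yet go completely dark between substituted flanks, where its spacing and junctions differ. I could hand over a cassette that expresses nothing. Those labeled neighbors add to my doubt, because the middle fragment may be reaching the interneuron through broad activity that is normally under different control.

I will first choose the shortest fragment that stays specific as my reference, keeping sequence past the conserved block because alignments can miss functional edges. Then I will rescore every truncation for the interneuron and for other cell groups separately. Anything dimmer or broader cannot stand in for the reference, and I will test it reversed as well.

The cassette design depends most on six GFP constructs. Three will lack the left end, the right end or both. Three will have those same ends replaced, base for base, with the proposed adapters and tags.

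To see what the middle contributes, I will also test its halves and mutate it in blocks, since one part may activate widely while another dampens it. Any informative mutation must be repeated in the reference before it influences my design.

If the deletions glow and the replacements do not, I cannot simply blame a repressor site in an adapter, particularly if each end silences independently. I will try a second replacement sequence and intermediate native lengths, and confirm silence in several independent lines with a transformation marker, imaged beside the reference.

There is too little evidence to say how common this is, and my conclusions will apply only to the constructs tested. For this week's order, I will keep the reference intact, put the adapters outside it and plan to check the finished cassette's expression.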